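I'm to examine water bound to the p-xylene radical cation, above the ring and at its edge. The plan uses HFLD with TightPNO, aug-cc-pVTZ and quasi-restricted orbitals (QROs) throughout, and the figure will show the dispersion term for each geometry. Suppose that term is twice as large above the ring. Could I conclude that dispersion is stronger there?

One spin-restricted description is being used for an entire calculation, although just one step demands it. Extending a restriction like that can spoil a total by worsening a term that never needed it. For aromatic radical cations with water, QRO reference energies do give poorer HFLD interaction energies than unrestricted Hartree–Fock ones, possibly for want of spin polarization. That is why totals should normally use the unrestricted reference, unless it proves strongly spin-contaminated.

But the damage has to reach my answer through the Hartree–Fock term, and my figure doesn't contain that term. Dispersion needs restricted orbitals anyway and barely depends on the reference. The totals may well be off without affecting this comparison. I'll run the plan as written and, given a twofold difference, conclude that dispersion is stronger above the ring.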